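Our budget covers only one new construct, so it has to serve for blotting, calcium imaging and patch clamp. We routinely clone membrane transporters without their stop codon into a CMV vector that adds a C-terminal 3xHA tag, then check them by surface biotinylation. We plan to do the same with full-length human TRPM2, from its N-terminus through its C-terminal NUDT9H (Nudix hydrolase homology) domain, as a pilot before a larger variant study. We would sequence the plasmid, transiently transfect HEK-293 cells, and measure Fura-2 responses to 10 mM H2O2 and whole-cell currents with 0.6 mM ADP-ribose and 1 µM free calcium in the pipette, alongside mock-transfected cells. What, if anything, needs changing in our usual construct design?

A C-terminal tag suits transporters whose last residues form a free tail with no role in transport. Surface biotinylation is then a reasonable check, because the main remaining concern is folding and delivery to the membrane.

Human TRPM2 ends differently. Its C-terminus belongs to the folded NUDT9H domain, which binds ADP-ribose and is required for opening, together with a second binding site in the N-terminal MHR1/2 region. NUDT9H also packs against other parts of the tetramer and moves during gating. Removing the stop codon attaches roughly 30 or more residues directly to this domain in all four subunits. The extension might be tolerated, but there is a specific risk of a channel that reaches the surface yet opens poorly or not at all.

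The planned checks would not resolve that outcome. Sequencing, blotting and biotinylation could all look normal. The pipette solution supplies ample ADP-ribose and the necessary calcium, and mock cells account for nonspecific responses to 10 mM peroxide, so the assay conditions need no change. However, peroxide acts largely by generating ADP-ribose, so both functional readouts could fail together. With no untagged construct for comparison, a weak response could not be traced to the tag and might become the baseline for every variant.

Omitting the tag would avoid this risk but sacrifice anti-HA blotting. The remaining option is the N-terminus. Although MHR1/2 also matters for gating, it is preceded by a flexible leader that separates a tag from the folded domain. This end is also cytosolic, and biotinylation labels extracellular sites, so the surface assay works as before.

The single construct should therefore carry 3xHA and a short flexible linker at the N-terminus, with the native TRPM2 stop codon retained so that nothing is added after NUDT9H.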